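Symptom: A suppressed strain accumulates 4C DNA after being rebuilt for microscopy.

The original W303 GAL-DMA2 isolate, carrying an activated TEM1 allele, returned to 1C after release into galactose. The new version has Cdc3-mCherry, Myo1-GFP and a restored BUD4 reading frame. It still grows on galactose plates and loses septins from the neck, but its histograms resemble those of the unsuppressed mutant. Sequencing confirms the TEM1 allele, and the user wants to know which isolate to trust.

Likely cause: Both isolates may be reporting correctly. Full-length Bud4 can keep activated Tem1 from restoring timely division while leaving its rescue of septin removal and growth intact. Why this happens is unknown. Discarding either isolate would hide the dependence.

Remedy:

1. Put the same fluorescent tags into native and restored BUD4 backgrounds. In each, obtain strains with neither construct, each alone and both together. Keep the actual frameshift, since deleting BUD4 itself relieves the septin block.
2. Compare all eight by cytometry, inducing 30 minutes ahead of G1 release and collecting through the second cycle. Include uninduced cultures and parallel spot tests.
3. Take frames about two minutes apart of the restored set and of the native strains with the defect, with and without suppressor. Record splitting, disappearance or persistence of septins, and then myosin constriction.
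4. Check that the unsuppressed defect appears in both sets before comparing them.

Interpretation: If 1C returns only with the frameshift, report allele-dependent rescue of division. Constriction without 1C recovery points toward failed septation or separation, which healthy colonies do not exclude.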